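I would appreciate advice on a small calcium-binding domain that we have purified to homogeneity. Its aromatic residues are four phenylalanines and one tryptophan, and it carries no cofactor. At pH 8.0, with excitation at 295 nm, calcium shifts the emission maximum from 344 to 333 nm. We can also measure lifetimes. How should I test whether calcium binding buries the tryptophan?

Most people would start with acrylamide quenching in both states, and that is the right choice here. It becomes unreliable when a protein contains tyrosines that ionize near the working pH, since tyrosinate is excited at 295 nm and adds emission at 340-345 nm. Such proteins need a tryptophan-free control first. Your domain contains no tyrosine, and phenylalanine is not excited at this wavelength, so you can assign the band to tryptophan.

Prepare matched samples, one with saturating calcium and one with EGTA. Add acrylamide in steps up to about 0.2 M, subtract blanks, and correct for dilution and absorption of the exciting light. Plot unquenched intensity divided by quenched intensity against acrylamide concentration, and take the initial slope, Ksv.

Then measure the unquenched lifetime τ₀ in each state and calculate kq = Ksv/τ₀. This matters because calcium could change the slope simply by changing the lifetime. A clearly smaller kq with calcium, alongside the shift to 333 nm, supports burial of the tryptophan on binding.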